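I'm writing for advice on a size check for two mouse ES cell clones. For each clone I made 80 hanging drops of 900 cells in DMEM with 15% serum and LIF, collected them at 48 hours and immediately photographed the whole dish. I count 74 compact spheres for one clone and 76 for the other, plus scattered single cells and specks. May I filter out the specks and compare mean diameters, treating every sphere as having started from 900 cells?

The standard analysis treats each sphere as the product of one whole drop, and its weak point is that some cultures divide a drop's cells among several aggregates. That happens in serum-free N2B27 drops at your seeding number, where removing small objects can throw away real aggregates. Your drops contained serum and LIF, in which one aggregate per drop is the expected outcome. You can go ahead as you propose.

1. Calibrate the images in micrometres and apply the same segmentation settings to both clones.

2. Set one minimum area, above the single cells and specks but comfortably below the compact spheres. Look over the outlines to make sure that touching spheres are separated and that none is counted twice where fields overlap.

3. Record recovery as spheres collected divided by drops made. Yours are 74/80 and 76/80, or 92.5% and 95%, which is consistent with losing a few during collection.

4. Convert each outlined area to a diameter by dividing by π, taking the square root and doubling the result. Leave out of the size analysis any sphere that is torn or only partly in view, and say how many you excluded.

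5. Plot the individual diameters for each clone, and give their mean and standard deviation. State the nominal input as 900 cells per aggregate. There is no reason to divide that figure further or to repeat the culture just to count aggregates within drops.

6. Calculate the difference between the two means. This describes the present batch. To claim a consistent difference between the clones, repeat on separate days and use the independent preparations as your replicates, since an error in counting one suspension affects every drop made from it.

Include the medium, vessel, collection time and area threshold in your methods so that others can reproduce the comparison.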